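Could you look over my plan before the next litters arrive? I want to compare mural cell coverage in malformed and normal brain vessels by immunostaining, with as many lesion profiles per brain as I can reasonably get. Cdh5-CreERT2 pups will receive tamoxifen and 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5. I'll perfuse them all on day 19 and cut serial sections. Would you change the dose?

Most people would go straight ahead with 1×10⁹ GC, and for your experiment they would be right. That dose causes trouble when someone needs a few separate lesions in an adult, because it produces dozens and shortens survival. Those projects should start at 3×10⁷ GC, which gives about two lesions by six weeks.

You are collecting every brain at P19, two weeks after injection, and you want plenty of lesions to section. Your dose supplies them in that time, and adult survival doesn't enter into it. Dropping to the sparse dose would leave you searching through sections for very little material. Don't raise it to an ordinary delivery dose either, as 6×10¹⁰ GC kills the mice by P20.

Inject retro-orbitally under anaesthesia at P5, and give 100 µg tamoxifen in corn oil subcutaneously. Give control littermates empty vector and tamoxifen to provide lesion-free tissue. Check the pups daily, apply your humane endpoints, and sample sections throughout the brain. Keep the dose at 1×10⁹ GC and perfuse on day 19 as planned.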